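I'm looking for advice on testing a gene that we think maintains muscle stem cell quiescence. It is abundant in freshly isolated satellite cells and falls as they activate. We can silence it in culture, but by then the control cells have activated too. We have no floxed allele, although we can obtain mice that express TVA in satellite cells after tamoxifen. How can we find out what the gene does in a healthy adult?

Use those mice with intravenous RCASBP(A). Its preference for mitotic cells tempts people to reject it or injure the muscle first. Yet several concentrated doses can reach enough satellite cells without injury, which would destroy your resting baseline.

1. Obtain targeting and scrambled U6-shRNA stocks, both marked with CMV-mCherry.
2. Inject by tail vein on the third, fourth and fifth days after tamoxifen.
3. Verify in a 72-hour subset that fibers lack mCherry.
4. Harvest three weeks after dosing ends, fix at once, and stain laminin alongside Pax7 or MyoD.
5. Score each mouse for marker fractions among labeled single cells, and for labeled fibers per labeled single cell across entire sections.

Expect scrambled cells to be more than 95% Pax7+ and less than 5% MyoD+. Extra MyoD and a higher fiber ratio would support your hypothesis for the infected population.

Support is thin and outcomes vary among laboratories. Check your own labeling efficiency in a small cohort first, adding injected animals without TVA and giving EdU during dosing to reveal preferential infection of dividing cells.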